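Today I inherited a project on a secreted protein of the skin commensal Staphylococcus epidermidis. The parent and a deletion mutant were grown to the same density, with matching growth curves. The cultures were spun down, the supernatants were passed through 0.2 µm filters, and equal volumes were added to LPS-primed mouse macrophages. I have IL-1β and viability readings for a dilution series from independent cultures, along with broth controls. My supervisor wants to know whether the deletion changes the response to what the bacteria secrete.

A mutant, its parent and an IL-1β readout make me stop and think about dose. When macrophages are given whole bacteria, equal input can produce unequal intracellular loads, particularly after serum opsonization. If ingested bacteria drive release, a weaker mutant that is eaten more readily can look normal.

In that kind of experiment, I would test both strains with and without opsonization, kill the extracellular bacteria, plate macrophage lysates early and late, and confirm uptake by staining. Since release does not always follow uptake, I would also need a verified block in both strains, or matched loads, before using uptake as an explanation.

But these cultures went through a 0.2 µm filter. The macrophages received no bacteria, so they could not ingest more of one strain. Equal volumes from equally grown cultures are the right comparison, and I can do the ordinary analysis.

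1. I will convert absorbances to concentrations using each plate's standard curve, and rerun any samples outside its range.
2. I will check the broth controls to see how much release comes from priming and medium alone.
3. I will look at viability, because dying cells can spill unprocessed IL-1β that the ELISA may detect.
4. I will average technical wells and treat independent cultures as the replicates.
5. I will compare strains across the dilution series, pairing samples run on the same day, and give the difference with its confidence interval.

If the mutant's filtrate induces less IL-1β, I will report that the deletion lowers the activity of the secreted material and suggest complementation to confirm the gene's role. If the curves agree, I will report no detectable difference at these dilutions. The data I already have can answer my supervisor's question.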